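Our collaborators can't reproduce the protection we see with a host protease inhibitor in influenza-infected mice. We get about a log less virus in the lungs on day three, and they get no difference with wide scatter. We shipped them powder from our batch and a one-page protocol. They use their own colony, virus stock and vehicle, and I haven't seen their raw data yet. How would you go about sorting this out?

I'd suspect their vehicle first, with uneven infection a close second. Before anyone uses more mice, ask for individual titers, weights and dosing records, and talk through the procedure with whoever did it. Tight controls with scattered treated animals point to drug delivery, while scattered controls point to infection or titration, which could easily hide a one-log effect.

A different vehicle can leave the compound undissolved or poorly absorbed. Send your exact recipe and a preparation video, confirm salt correction, route and first-dose timing, and assay their dosing solution. Then compare plasma and lung levels between sites, using about three mice per time point at peak and trough.

For uneven infection, match anesthesia and inoculum volume, typically 30 to 50 µL intranasally, since light anesthesia or small volumes leave virus in the nose. Have them back-titer the inoculum, and swap coded lung homogenates to check the assays.

If exposure and infection look sound, compare both viruses against the compound in airway cells without added trypsin, because strains differ in protease dependence. Mouse strain, age and sex come next.

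Then repeat with your virus and formulation, randomized and blinded, with an oseltamivir control and roughly ten mice per group, adjusted for their variance. If it still fails, run vendor-matched mice at both sites, as your own effect may be smaller or more conditional than it first looked.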